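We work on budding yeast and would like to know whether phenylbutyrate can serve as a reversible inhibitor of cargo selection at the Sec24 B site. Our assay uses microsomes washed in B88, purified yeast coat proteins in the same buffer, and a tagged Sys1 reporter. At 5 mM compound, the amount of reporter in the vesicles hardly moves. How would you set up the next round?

Most people would raise the dose, but that leaves a likely competitor in place. B88's acetate binds the B-site arginines used by acidic export signals and phenylbutyrate, and you have about thirty times more acetate than drug. Replace its potassium and magnesium acetates with equimolar chlorides. Use that buffer for the reaction, last microsome wash and coat stocks, and match the drug's sodium with NaCl. Confirm that your yeast membranes still bud, then titrate again. The benefit in yeast is uncertain, so run B88 alongside at equal ionic strength, testing both buffers with and without compound.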